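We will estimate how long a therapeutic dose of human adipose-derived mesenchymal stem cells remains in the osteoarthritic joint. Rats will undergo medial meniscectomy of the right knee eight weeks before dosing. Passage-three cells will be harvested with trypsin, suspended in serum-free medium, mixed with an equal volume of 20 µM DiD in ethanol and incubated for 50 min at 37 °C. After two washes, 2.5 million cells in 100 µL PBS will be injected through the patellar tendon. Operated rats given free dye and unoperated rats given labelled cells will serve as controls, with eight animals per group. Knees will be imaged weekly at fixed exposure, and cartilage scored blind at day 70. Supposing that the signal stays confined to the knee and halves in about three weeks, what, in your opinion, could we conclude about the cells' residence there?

Let's start with what DiD labelling was built for. As a cell-tracking method, it assumes living cells in aqueous medium, with dye added from a concentrated stock so that the solvent stays at around one percent or less. We can read fluorescence as cells only if they survive labelling and keep the dye. The dye itself needs only lipid, and it stains dead material too.

Do our cells meet those conditions? We are mixing the suspension with an equal volume of ethanolic dye. The resulting 10 µM DiD is ordinary, but the solvent is about 50% ethanol, for 50 minutes at 37 °C. That is effectively a fixative, which permeabilizes membranes and denatures proteins. For the experiment to work, most cells would have to survive it, and we should expect essentially none to. Washing cannot reverse the damage, although we may still recover a blue pellet of countable cells.

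Could dead cells give us a confined, slowly fading signal? They readily could. DiD is very poorly soluble in water, so it stays with debris and passes into the synovial macrophages that engulf it, where it can persist for weeks. Our controls would not expose this. Free dye starts in a different physical form and may clear differently, while the unoperated rats receive the same dead preparation.

So we could conclude nothing about the residence of living stem cells. The three-week half-time would describe loss of label delivered in ethanol-killed cells, and the cartilage scores would not test a viable dose. We should dilute a concentrated stock into medium, keeping ethanol below about 0.5%, and confirm viability and reattachment before injecting. Because dye can outlast even properly labelled cells, we should also add a killed-cell control and follow survival with luciferase, supported by human-specific staining of the joints.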